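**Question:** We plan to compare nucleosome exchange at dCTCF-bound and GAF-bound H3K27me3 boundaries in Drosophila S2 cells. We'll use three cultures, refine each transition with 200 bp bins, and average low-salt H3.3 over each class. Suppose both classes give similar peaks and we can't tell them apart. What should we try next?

**Best answer:** Blurred alignment is the usual suspect, but you're already locating the transitions finely.

Notice instead that you're asking a quantity to report a speed. Any pool depends on losses as well as gains, so different traffic can leave equal amounts. In yeast with protein synthesis stopped, soluble prion protein can stay level while aggregates release it, because they also recapture it.

Your pool is bound H3.3. Lingering nucleosomes might build as tall a peak as frequently replaced ones, making unlike classes seem alike.

That explanation is untested, but the mismatch occurs in averaged profiles from one fly line. At boundary dCTCF sites, H3.3 peaks where turnover falls below neighbouring chromatin, whereas at GAF sites both rise. So label new histones metabolically with CATCH-IT in your cells. Compare each peak position with its flanks, using GAF as the positive control, and check that any dip survives accounting for nucleosome occupancy.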